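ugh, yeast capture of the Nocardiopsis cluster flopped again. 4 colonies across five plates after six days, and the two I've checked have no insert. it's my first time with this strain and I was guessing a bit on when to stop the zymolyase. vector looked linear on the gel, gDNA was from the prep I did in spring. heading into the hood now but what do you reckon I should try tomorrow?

My bet is the spheroplasting, so tomorrow I'd calibrate the Zymolyase before spending more DNA. Four colonies suggests hardly anything transformed, and both underdigestion and overdigestion do that. Start an overnight culture today.

Sample the digest every five to ten minutes, diluting tenfold into 1 M sorbitol and separately into 2% SDS. Aim for an OD600 three to five times lower in SDS. Transform portions from three time points around that with 10 ng of circular yeast plasmid, plating without 5-FOA if it carries URA3. Spin gently, around 300 to 600 g, never vortex, use fresh PEG, and keep the sorbitol top agar near 50 °C. Hundreds of colonies or more means the cells are usable.

Next suspect is the spring gDNA. Run it on a 0.5% gel beside uncut lambda, and remake it if it smears much below 48 kb or your cluster's size. If it looks good, cut just outside the cluster with a restriction enzyme or Cas9, then try 1 to 2 µg with 0.5 µg vector, plus a vector-only control. Start a Nocardiopsis culture now in case.

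If the plasmid control works but fresh DNA still gives nothing, check the hooks' sequence and orientation. If they're 50 bp hooks in a URA3 vector, they may recombine too poorly, so try 1 kb arms on either side of the whole pADH1-URA3 cassette, still cutting between promoter and gene so 5-FOA removes reclosed vector. After that, consider capturing in two overlapping pieces. And do PCR the other two colonies, with 5% DMSO and a gDNA positive control, since you only need one.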